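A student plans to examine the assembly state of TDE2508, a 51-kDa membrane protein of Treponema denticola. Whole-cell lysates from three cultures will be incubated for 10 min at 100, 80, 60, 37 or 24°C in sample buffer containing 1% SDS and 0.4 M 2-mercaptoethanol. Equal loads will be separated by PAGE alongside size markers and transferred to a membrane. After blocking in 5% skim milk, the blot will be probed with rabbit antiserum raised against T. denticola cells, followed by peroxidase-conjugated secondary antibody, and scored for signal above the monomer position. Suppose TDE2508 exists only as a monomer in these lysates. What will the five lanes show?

All five lanes will show many bands, including bands above 51 kDa, even though TDE2508 is entirely monomeric. Antiserum raised against whole cells recognises many T. denticola antigens, and a whole-cell lysate supplies them all. Large proteins will appear even at 100°C. The cooler lanes will probably have extra high bands, because other complexes, notably oligomers of the major sheath protein Msp, survive SDS until heated. That could look just like a TDE2508 complex dissociating, and milk blocking cannot remove this specific antibody binding.

Signal above the monomer position therefore says nothing about TDE2508 assembly. The student needs a TDE2508-specific antibody, ideally validated against a deletion mutant, which would show only monomer at every temperature.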